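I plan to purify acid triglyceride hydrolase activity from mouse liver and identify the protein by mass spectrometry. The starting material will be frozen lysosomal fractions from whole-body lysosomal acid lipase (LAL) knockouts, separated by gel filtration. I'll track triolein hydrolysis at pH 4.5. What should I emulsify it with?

Best answer: Any simple emulsion leaves out natural neighbours, which can hide an activity that relies on them. Similarly, trimming sugar tips from one antitrypsin variant erases another sugar's boost to binding, probably because that sugar acts through the tips.

In liver assays, the vulnerable enzyme is LAL. It needs negatively charged phospholipids, so on phosphatidylcholine alone wild types can look no better than knockouts. Your material contains no LAL to underestimate, however, and the remaining acid lipase activity doesn't share that need.

Ordinary phosphatidylcholine is therefore the right choice. Sonicate 45 µM with 300 µM triolein in 100 mM sodium acetate, pH 4.5, add 5% fatty-acid-free albumin, and incubate with an equal volume of each fraction for an hour at 37 °C.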